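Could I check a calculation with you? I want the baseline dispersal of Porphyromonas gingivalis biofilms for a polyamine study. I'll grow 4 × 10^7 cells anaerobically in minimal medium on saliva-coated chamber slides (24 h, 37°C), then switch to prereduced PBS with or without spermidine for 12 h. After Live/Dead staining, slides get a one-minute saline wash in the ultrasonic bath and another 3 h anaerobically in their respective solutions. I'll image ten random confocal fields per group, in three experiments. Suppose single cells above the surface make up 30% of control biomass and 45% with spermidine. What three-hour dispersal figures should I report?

The arithmetic tempts me to call these 30% and 45% dispersal, but I first need to ask how the single cells got above the surface. For that reading to work, they must have left the biofilm by themselves during the final three hours.

Immediately before that interval, the slides spend a minute in an ultrasonic bath. Sonication is a standard way to strip biofilms from surfaces and break up clumps, and a young P. gingivalis biofilm that has spent 12 hours in PBS is unlikely to withstand it unchanged. Some cells will be discarded with the wash, while others will be loosened and drift free afterwards. Could that effect be small enough to ignore? It would have to involve only a few percent of the biomass, whereas I would expect it could readily match the whole 30% signal. It also changes the denominator, because I am now counting only what survived the wash.

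Treating both groups alike does not rescue the comparison. If spermidine changes adhesion or cohesion, the same sonication will disrupt the two biofilms differently, producing a gap without any difference in spontaneous dispersal. I also have no image at the start of the three hours, so I cannot tell how many cells were already free.

I would therefore report no three-hour dispersal figures from this protocol. The numbers can be described as 30% and 45% of remaining biomass present as single cells above the surface three hours after sonication, a difference of 15 percentage points or 1.5-fold, but 30% is not an undisturbed baseline. To obtain that, I would replace the ultrasonic wash with gentle exchanges of prereduced buffer, image immediately and again at three hours, and report each group's increase in detached biomass relative to its starting total. Counting cells in the supernatant would capture those beyond the confocal stack.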